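The total GSK3β band on a western blot can weaken after cells receive the inhibitor CHIR99021, for reasons unknown. If it halves while the phosphorylated band stays constant, the phosphorylated-to-total ratio doubles. More generally, a drug can change a calculated result just by acting on its point of comparison.

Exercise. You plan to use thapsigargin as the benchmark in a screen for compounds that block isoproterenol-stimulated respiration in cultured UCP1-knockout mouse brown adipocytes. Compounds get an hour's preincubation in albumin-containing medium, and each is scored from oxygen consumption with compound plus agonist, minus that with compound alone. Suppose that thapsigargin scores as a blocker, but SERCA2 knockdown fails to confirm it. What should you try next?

Solution. The score has two terms, and the drug acts on both. The compound-only wells correspond to the total band, although here the reference is subtracted and moves upward. Thapsigargin can increase resting respiration in these cells while stimulated respiration stays the same. The difference narrows, creating a false benchmark, and any compound that acts similarly becomes a false hit.

Before attempting a deeper knockdown, change the reference. A blot needs a separate loading control, but living wells can supply their own. Record them untreated, again after an hour of 5 μM thapsigargin or vehicle, and at the peak after 100 nM isoproterenol. Score a block only when the rise from the untreated reading is smaller than with vehicle, without toxicity. Expect thapsigargin to score near zero, and benchmark the screen instead with combined inhibition of the lipases ATGL and HSL, measured from the same pre-drug baseline.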